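Use this method when converting a transgene's western blot or qPCR fold change into a per-cell level. A uniform reporter does not justify assigning the bulk ratio to every cell. In adult female Drosophila fat body, a drug-inducible driver expresses GFP evenly but produces strong nuclear accumulation of the activated transcription factor AOP in only about a quarter of cells, despite strong bulk induction of RNA and protein. If the remaining cells are unchanged, the bulk ratio understates the responders' increase over baseline about fourfold and overstates induction in the typical cell.

Bulk assays hide this pattern because they average over cells. The unevenness probably arises downstream of the driver, in how cells express the construct or handle its protein, although long-lived GFP could instead be masking fluctuating driver activity.

Whatever the cause, immunostain the protein itself in several induced and uninduced animals, matched to the bulk samples, and measure the responding fraction, f. One way to include weakly stained cells is to locate all nuclei with DAPI and measure intensity cell by cell. Compare the induced and uninduced distributions, and check how much f depends on your threshold.

If only some cells respond, measure their whole-cell intensity relative to uninduced cells, since nuclear signal can differ from total protein. Then try converting the bulk protein ratio, B, into the responders' ratio, R, and keep the result only if it agrees with those intensities.

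The conversion is R = [B − (1 − f)r]/f, where r is the remaining cells' level relative to baseline. If they are unchanged, R = 1 + (B − 1)/f, so B = 5 and f = 0.25 give R = 17. This assumes similar cell sizes and baseline levels. Undetected induction in weakly stained cells makes R too high, while unresponsive tissue contaminating the dissection makes it too low.

The pattern is established for one activated construct in this tissue, with one driver at one inducer dose. For other proteins, tissues or doses, stain anyway when an antibody or tag is available, and confirm uneven induction before investing in a model with separate cell populations.

The bulk protein ratio is a reasonable per-cell estimate when staining shows that the cells shift together. Otherwise, report a bulk ratio as a tissue average by default, alongside the responding fraction and intensity distribution wherever you can measure them.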